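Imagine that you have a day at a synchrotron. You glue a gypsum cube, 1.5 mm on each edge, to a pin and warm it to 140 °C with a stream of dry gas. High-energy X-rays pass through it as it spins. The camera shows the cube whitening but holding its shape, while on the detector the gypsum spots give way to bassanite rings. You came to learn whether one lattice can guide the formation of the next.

It is tempting to answer no. But consider where most of that signal comes from. The beam crosses the interior, and your gas sweeps only the outside. Water released deep in the cube probably pools, dissolves gypsum and deposits bassanite facing every direction. Any oriented skin is swamped, just as it is after heating in a ventilated oven.

So change the size, and change it before you heat. Grind fresh gypsum through a 35 µm sieve and give it an hour, uncovered, at 130 °C. A weight loss of about 15.7% corresponds to full conversion. Transfer the grains in absolute ethanol to a carbon-coated grid, and collect electron diffraction from several spots on several grains. Work fast, because electrons alter bassanite too. When a grain that started as one crystal is full of pores and still gives one spot pattern, you have evidence that the old lattice guided the new.

How small is small enough? That boundary has not been established. To find it, bring a range of thicknesses to the same beamline.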